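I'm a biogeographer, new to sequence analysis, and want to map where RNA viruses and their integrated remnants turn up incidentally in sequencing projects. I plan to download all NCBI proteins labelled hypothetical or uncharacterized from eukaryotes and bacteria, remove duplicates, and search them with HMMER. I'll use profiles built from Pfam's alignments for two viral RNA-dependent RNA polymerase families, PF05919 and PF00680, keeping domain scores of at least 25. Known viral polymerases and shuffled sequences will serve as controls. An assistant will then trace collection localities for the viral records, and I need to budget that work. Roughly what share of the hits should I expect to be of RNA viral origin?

The budget depends on viral ancestry, whereas HMMER reports resemblance to a profile, so I need to consider what else resembles these polymerases. PF05919 covers mitovirus polymerases, and PF00680 covers those of picornaviruses and their relatives. Real finds should exist, since plant genomes carry mitovirus remnants and invertebrate assemblies pick up viral sequences.

Pure chance is one source of error. A score of 25 bits is permissive across a hundred million or more proteins, but the shuffled sequences should give some measure of that noise. Known polymerases will show that the search is sensitive. Neither control tests whether the profiles reject real, related proteins that don't come from these viruses.

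Such proteins are abundant here. Reverse transcriptases share the polymerase palm fold and similar catalytic aspartate motifs. Eukaryotic genomes are full of retrotransposons, bacteria carry group II introns and retrons, and their products are often labelled hypothetical. Removing duplicates leaves all their diverged copies. Even a tiny fraction scoring above 25 could outnumber the true viral records, and because shuffling destroys the motifs, the controls would still look reassuring. I suspect the broad PF00680 profile most, although the two could behave very differently.

I therefore expect a minority of the hits to be of RNA viral origin, with retroelements making up much of the remainder. My rough planning figure is one in five, and it could be well under one in ten. I am fairly confident that the raw count will overstate the work, but much less sure of the fraction.

Before the assistant starts, I would search the hits against all of Pfam and a broad protein database, keeping those that match RNA viral polymerases better than reverse transcriptases or other characterized cellular proteins. Doing this first for a hundred random hits per profile would give the share on which to set the budget.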